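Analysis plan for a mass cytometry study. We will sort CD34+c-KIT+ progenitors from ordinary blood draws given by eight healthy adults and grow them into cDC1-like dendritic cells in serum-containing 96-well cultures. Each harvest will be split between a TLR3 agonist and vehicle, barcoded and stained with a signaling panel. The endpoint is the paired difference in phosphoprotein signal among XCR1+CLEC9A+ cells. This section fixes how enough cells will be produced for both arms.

Plate progenitors directly on human bone marrow mesenchymal stromal cells (MSCs) plus OP9-hDLL1, subject to the pilot below. Progenitors from non-mobilized blood fail to expand in the customary feeder-free cytokine week, and using MSCs instead of parental OP9 raises live yield about tenfold while increasing the cDC1-like share.

1. Seed 3,000 feeders per round-bottom well, three MSCs (16 Gy) to one OP9-hDLL1 cell (30 Gy), in IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol.
2. After 24 hours, add 1,000 progenitors with FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL).
3. Renew half the medium and cytokines every six to seven days, and harvest on day 14.

Because laboratories get differing results, the pilot will split three donors among this culture, direct OP9/OP9-hDLL1 culture with identical cytokines, and our pre-expansion routine. We will count live and XCR1+CLEC9A+ cells per input progenitor after 14 days on feeders. A clear MSC advantage commits us to MSCs. Otherwise, we will use the simplest culture that fills both arms.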